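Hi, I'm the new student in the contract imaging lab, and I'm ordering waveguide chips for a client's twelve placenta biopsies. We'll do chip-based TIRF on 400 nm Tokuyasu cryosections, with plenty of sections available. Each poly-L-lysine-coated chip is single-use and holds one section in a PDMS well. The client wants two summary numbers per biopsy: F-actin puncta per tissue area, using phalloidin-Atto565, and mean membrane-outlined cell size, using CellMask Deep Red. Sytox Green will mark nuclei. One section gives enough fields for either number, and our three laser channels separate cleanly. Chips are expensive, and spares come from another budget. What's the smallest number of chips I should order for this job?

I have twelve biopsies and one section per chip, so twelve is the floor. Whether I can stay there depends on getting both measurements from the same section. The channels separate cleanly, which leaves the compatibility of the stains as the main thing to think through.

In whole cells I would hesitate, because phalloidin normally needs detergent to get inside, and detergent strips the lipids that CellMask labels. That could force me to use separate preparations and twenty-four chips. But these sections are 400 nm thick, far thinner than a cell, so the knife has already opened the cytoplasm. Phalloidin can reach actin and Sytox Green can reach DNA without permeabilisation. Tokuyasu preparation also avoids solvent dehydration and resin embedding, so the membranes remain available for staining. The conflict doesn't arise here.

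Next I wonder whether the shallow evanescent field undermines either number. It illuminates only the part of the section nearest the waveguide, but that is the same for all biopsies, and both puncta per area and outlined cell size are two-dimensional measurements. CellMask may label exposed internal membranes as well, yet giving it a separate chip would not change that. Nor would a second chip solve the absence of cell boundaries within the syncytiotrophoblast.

One of the client's numbers is a count of puncta, which makes it unusually vulnerable: any bright deposit near the waveguide could be scored as actin. Have I shown that the stain mixture leaves no deposits? I have only ruled out a detergent conflict and spectral overlap. I was assuming that dyes which behave separately also behave together, and nothing in their ordinary chemistry warns of an exception.

There is one, found experimentally on these chips and impossible to derive from the set-up. Phalloidin used with CellMask tends to leave dense bright spots that phalloidin alone does not. The evidence is qualitative and the mechanism unknown, but such spots would go straight into this count. Imaging phalloidin with and without CellMask under identical settings would expose them.

The client needs two summaries per biopsy, with no colocalisation, and sections are plentiful. Separating the stains therefore costs only chips.

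I'll order twenty-four, two per biopsy: one for phalloidin and one for CellMask, with Sytox Green on both. Before counting, I'll check that bare waveguide beside each actin section is free of spots.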